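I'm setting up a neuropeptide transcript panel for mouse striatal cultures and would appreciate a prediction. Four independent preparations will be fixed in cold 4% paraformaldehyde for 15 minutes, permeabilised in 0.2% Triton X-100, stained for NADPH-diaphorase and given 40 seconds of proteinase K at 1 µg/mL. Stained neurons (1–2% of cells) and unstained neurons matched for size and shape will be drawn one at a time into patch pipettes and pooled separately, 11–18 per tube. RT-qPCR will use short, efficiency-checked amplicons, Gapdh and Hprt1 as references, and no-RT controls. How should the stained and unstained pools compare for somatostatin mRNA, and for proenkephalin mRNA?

From the neuron's side, the biology ends within the first minutes in cold fixative. Transcription stops and its mRNA is trapped among crosslinked proteins, so staining and waiting for the pipette cannot induce a new expression pattern. The diaphorase activity of neuronal nitric oxide synthase survives this fixation, while most competing activities do not. In striatum, that marks the somatostatin/NPY interneurons, and your 1–2% fits that population.

The fixed cell then sits permeabilised in staining solution, where RNA can be nicked and positive cells fill with formazan. Could that deposit selectively reduce recovery or reverse transcription? It might cost some sensitivity, but short amplicons tolerate fragmentation, and Gapdh and Hprt1 should track general losses. To erase the somatostatin difference, the bias would have to be transcript-specific and probably tens of times over, which is implausible.

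Next, the cell is briefly loosened by proteinase K and pulled away, possibly with fragments of its neighbours. These could add some proenkephalin mRNA to stained pools, but little compared with whole cell bodies. Your unstained cells will mostly be medium spiny neurons, even after matching for shape. If roughly a third to a half express proenkephalin, nearly every pool of 11–18 will contain several.

I would expect somatostatin mRNA to be strongly enriched in stained pools and low or undetectable in unstained ones. Proenkephalin should show the reverse, being readily detected in unstained pools, with some variation between tubes, and low or absent in stained pools.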